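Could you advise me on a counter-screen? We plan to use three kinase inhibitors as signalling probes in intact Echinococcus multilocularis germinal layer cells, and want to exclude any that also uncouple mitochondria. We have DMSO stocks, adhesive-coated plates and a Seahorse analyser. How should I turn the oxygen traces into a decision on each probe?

Look first at where your zero will come from. The standard analysis lets inhibitors define it, and counts whatever survives them as background. Whenever a blocker fails in unfamiliar material, that convention throws away real signal.

Your blockers would be rotenone and antimycin A. If they leave the rate unchanged, calculated mitochondrial respiration approaches zero, and ratios built on it swing wildly. If you required them to abolish a probe's effect, you would clear a true uncoupler for use.

These cells can indeed ignore both inhibitors while responding to uncouplers, so the remainder cannot be assumed non-mitochondrial. The reason is unknown, and the evidence comes from one laboratory. Pilot the pair against vehicle, verifying the stocks on mammalian cells, and drop both injection and subtraction if the parasite cells don't respond.

After 1.5 µM oligomycin, inject titrated probe, FCCP or matched DMSO into separate wells. Divide each well's rise by its rate just before that injection. Exclude probes that raise this fraction above DMSO and also reduce membrane potential, measured with the dye TMRE.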